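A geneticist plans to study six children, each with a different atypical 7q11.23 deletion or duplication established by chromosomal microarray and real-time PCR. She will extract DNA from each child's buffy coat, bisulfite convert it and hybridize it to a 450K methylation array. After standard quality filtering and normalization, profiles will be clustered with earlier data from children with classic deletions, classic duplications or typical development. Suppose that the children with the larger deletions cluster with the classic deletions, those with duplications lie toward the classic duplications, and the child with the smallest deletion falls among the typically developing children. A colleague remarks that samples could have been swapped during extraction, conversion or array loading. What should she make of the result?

Methylation clustering was developed for samples whose labels come from outside the assay, and it silently relies on those labels being right and the tissues being comparable. Buffy coat is routine material for it, assuming the references are also blood. These samples also have a useful extra property: each carries a different, independently established copy-number change.

A swap is possible, but it would have to explain the observed pattern. Exchanging a deletion with a duplication would put both on the wrong side, which has not happened. Exchanging two larger deletions, or two duplications, could go unnoticed but would leave the overall conclusion intact. The consequential case is a swap involving the smallest deletion. That would require a larger deletion to have a typical profile, the smallest to have a classic profile, and an error to exchange precisely those two. This is much less likely than correct labelling. Summed probe intensities across 7q11.23 and predicted sex offer a check from the existing data, although a very small deletion may be unresolved.

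A batch difference from the earlier data is also conceivable, but it would tend to move all six children together. It would not readily send deletions and duplications in opposite directions according to genotype.

She should take the result at face value. The larger deletions share the classic methylation profile, the duplications tend toward the reciprocal profile, and the smallest deletion probably spares the gene or genes chiefly responsible. Comparing breakpoints can nominate candidates, although one child cannot establish causation or show that the deletion is clinically harmless. The colleague's remark gives no reason to repeat the experiment.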